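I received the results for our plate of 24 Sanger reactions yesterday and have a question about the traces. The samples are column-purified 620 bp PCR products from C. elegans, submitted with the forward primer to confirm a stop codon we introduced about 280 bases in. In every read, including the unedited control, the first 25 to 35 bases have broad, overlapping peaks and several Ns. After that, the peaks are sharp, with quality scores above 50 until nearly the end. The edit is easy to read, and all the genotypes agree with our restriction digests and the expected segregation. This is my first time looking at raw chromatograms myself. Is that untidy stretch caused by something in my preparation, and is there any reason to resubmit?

Your preparation is fine, and there is no reason to resubmit. The first 25 to 35 bases are untidy in almost every Sanger read, because the shortest fragments separate poorly in the capillary and the software struggles to call them. A template problem would usually give weak signal or mixed peaks much further into the read.

Your edit sits in the best part of the trace, where a quality score above 50 means an estimated error rate below one in 100,000 per base. With the digests and segregation agreeing, you can trim off the first 40 or so bases and the low-quality tail, then carry on. Keep the original .ab1 files, since a heterozygote's double peak can be reported as a single base in the text sequence.

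For future edits, keep the sequencing primer about 100 bases or more from the site, as you did here. If you ever need those opening bases, a read with the reverse primer will cover them.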